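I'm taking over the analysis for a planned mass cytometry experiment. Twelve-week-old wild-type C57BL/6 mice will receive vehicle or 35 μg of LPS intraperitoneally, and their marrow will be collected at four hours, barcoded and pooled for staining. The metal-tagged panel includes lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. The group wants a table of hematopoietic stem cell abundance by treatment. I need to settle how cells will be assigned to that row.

The biggest decision is whether CD201 helps define the row. It shouldn't. With these mice, this dose and this timing, the conventional HSC gate keeps its numbers while CD201 within it declines substantially. A metal-tagged antibody reads the same surface protein as a fluorescent one, so changing instruments offers no escape. A rule requiring CD201 would give me an apparent deficit after LPS, and one that trades Sca-1 for CD201 might as well.

Here is my order of work:

1. I'll get a live nucleated cell count for each femur before barcoding, since raw event totals depend on recovery through the instrument.
2. I'll normalise to beads, debarcode, and retain viable single cells.
3. I'll assign HSCs as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, using the same boundaries for every mouse.
4. I'll multiply each mouse's HSC fraction by its femur count to fill the abundance row.
5. I'll apply a single CD201 cutoff within that population and add rows for percent positive and positive cells per femur. Another row will hold median CD201 signal across the whole gate.
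6. I'll compare treatments row by row, with mice as replicates.

How should I explain a steady total alongside fewer CD201⁺ cells? My best guess is that the same HSCs have turned the protein down. I'd see the same pattern, though, if some left and CD201⁻ progenitors acquired Sca-1 and filled the gap. This run can't tell those apart, and I have no head-to-head evidence that my gate identifies true HSCs better. I'm choosing it because both the total and the marker shift stay in view under either account.

If the group wants numbers of functioning stem cells, I'll propose transplantation. For this table, I'll name the row "phenotypic HSCs", fill it from the conventional gate, and list the CD201 measurements beneath it.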